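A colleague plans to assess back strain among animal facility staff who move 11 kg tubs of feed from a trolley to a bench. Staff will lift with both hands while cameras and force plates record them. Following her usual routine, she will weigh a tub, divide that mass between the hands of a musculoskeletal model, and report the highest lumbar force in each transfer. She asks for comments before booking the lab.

A tub's mass and motion determine the net force on the hands only while nothing else supports it. At the trolley and bench, something else does. This is probably why, in simulated symmetric lifts of a 15 kg box, mass-based hand forces inflate most pickup and placement peaks by up to about a quarter and shift their timing, even though mid-lift loads are good. Your tubs and pace are different, and results vary between labs, so take this as a reason to check and do not subtract a fixed percentage.

In a few pilot transfers, overlay lumbar force with the vertical pelvis residual, which is the force the software invents to keep the model balanced. Mark when the tub touches either surface. A residual above 5% of peak net external force at a lumbar peak means that peak needs comparing with measured hand forces.

Since the maximum is your only outcome, I recommend equipping one tub with six-axis load cells at the handles. Transform their forces, moments and application points into laboratory coordinates, and use these in place of the added mass.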